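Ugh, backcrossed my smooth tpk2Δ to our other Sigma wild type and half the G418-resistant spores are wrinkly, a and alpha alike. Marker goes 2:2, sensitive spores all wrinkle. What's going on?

Your smooth strain is probably a tpk2Δ rim15 double mutant. One common Sigma MATα parent, MLY40α, has a premature stop in RIM15 that its partner MLY41a lacks. Either mutation alone leaves colonies wrinkly, but together they remove much of the structure, so half the deletion spores go smooth while TPK2 spores wrinkle either way. Your segregation already argues against a second cassette or mating type as the cause, though another unlinked modifier would fit too.

1. Sequence RIM15 around codon 406 (1216G>T) in both parents and a few resistant spores of each type. The stop should track with smoothness. If so, confirm that restoring RIM15 brings wrinkles back.
2. If not, run a PCR inside the TPK2 coding sequence on a few wrinkly resistant spores, with both parents as controls. Restreak them first so that stray wild type cells don't fool you. A band means an extra copy, while no band points to another modifier.
3. To pursue that, cross a wrinkly tpk2Δ spore to a smooth one and dissect 10 to 20 tetrads. One locus should give 2:2 wrinkly to smooth. Score them alongside the parents on the same batch of plates.
4. Then sequence SFL1 in both parents, since losing this FLO11 repressor can bypass Tpk2. If it matches, sequence the parents' genomes and pools of 20 to 30 resistant spores of each type, checking coverage for aneuploidy too.

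If it is RIM15, your true single mutants are the wrinkly resistant spores with the intact sequence. Compare them with a RIM15⁺ wild type of the same mating type, since MATα is slightly less wrinkly anyway in this lineage. Freeze both spore types, and warn anyone who treats those two wild types as isogenic.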